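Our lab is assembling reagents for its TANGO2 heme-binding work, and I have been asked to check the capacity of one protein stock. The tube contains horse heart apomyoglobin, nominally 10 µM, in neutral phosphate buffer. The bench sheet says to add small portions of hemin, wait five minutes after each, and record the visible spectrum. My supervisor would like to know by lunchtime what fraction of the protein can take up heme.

I need to decide whether five minutes in plain buffer is enough. For TANGO2 itself I would doubt it, because proteins in that family can take over four hours to give a Soret peak with ferric hemin. There I would begin with six hours in the dark, with and without 5 mM dithiothreitol.

This tube holds apomyoglobin, however, which binds ferric heme promptly and tightly to form metmyoglobin. It needs neither reductant nor a long incubation, so I will follow the bench sheet.

I will check the protein concentration, make fresh hemin, and add equal portions to the sample and a buffer reference until I reach about two equivalents. After each wait I will read the Soret maximum near 409 nm. Once I have corrected for dilution, I can plot absorbance against total hemin and draw lines through the rising and level parts. The hemin concentration at their intersection, divided by the protein concentration, gives the fraction able to bind, since myoglobin has one site. I should have that number this morning.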